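I could easily have read a flat trace of total bending as proof that a worm's movement ignores a neuron's activity. But the total contains rhythmic undulation and turning, which tend to trade off. Both can shift while their combination stays almost still.

My reading on human movement has a related catch. A correction rate fitted to a whole session comes out low, because the opening trials reflect learning the task and distort the later, settled behaviour. In each case, one number is made to speak for unlike things. Now for next month's work.

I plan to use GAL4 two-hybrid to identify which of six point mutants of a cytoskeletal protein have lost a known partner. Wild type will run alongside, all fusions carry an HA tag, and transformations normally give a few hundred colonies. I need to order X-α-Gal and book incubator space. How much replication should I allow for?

Before counting replicates, I should ask what each contains. If it mixes responders with nonresponders, a strong but confined signal will look faint. My colonies correspond to the bending modes or trial phases, and real binding can activate reporters in only 5–20% of them, for reasons that remain unsettled. Pooled spots would look erratic, and I might declare a harmless mutation disruptive.

The movement researchers can split records that they already hold. I might never collect a responder, since at 10% six colonies all fail about half the time.

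So I'll measure the wild-type fraction first, and budget for 100 individually patched colonies per pair. Seven pairs in two independent transformations make 1,400 colonies, before equally sized empty-vector controls. Each goes onto reporter and plasmid-selection plates, read together after three to five days. I'll compare the fractions that grow and turn blue with controls by Fisher's exact test, and record 0/100 as "not detected", with an upper bound near 3%.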